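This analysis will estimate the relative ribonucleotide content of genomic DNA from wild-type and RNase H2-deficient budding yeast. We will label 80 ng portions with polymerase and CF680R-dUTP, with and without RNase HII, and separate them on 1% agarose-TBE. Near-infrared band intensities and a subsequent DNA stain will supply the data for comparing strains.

All stopped reactions will pass through P30 spin columns before loading. In the limited experience available, CF680R-dUTP consistently contains fluorescent impurities, some comigrating with DNA, so a band alone cannot establish incorporation.

For each dye batch, DNA plus dye without polymerase will run beside the weakest sample, both unpurified to reveal background and purified to confirm its removal. If background persists, we will try another batch or dye. Once cleanup is confirmed, we will normalize fluorescence to band DNA, subtract the matched value without RNase HII, and compare strains.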